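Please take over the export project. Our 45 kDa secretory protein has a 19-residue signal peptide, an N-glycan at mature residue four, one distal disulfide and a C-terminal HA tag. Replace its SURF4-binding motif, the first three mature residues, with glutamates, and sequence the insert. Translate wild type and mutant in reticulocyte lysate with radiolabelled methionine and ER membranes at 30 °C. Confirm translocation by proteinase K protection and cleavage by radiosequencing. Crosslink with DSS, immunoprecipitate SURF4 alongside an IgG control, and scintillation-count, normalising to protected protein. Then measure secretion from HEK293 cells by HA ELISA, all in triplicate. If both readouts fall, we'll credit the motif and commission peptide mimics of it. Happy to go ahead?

Before crediting the motif, I want to know what else three glutamates could change. They sit immediately after the signal peptide, so they could impair translocation or shift cleavage. Protease protection and radiosequencing address those possibilities, and normalising to protected protein allows for unequal import. The disulfide and HA tag are distant in sequence, so a direct effect on either seems unlikely. DSS crosses membranes, and the IgG control measures nonspecific recovery.

The glycan is harder to dismiss. Its asparagine is residue four, directly beside the substitutions. The sequon itself remains intact, but neighbouring residues influence how efficiently oligosaccharyltransferase uses a site, and one this close to the cleavage point may already be used incompletely. Three negative charges could therefore change the fraction of molecules carrying the glycan, though labs have reported mixed results on this effect. Nothing in the plan explicitly measures that, since glycosylated and unglycosylated chains can both be protected, correctly cleaved, counted and detected through HA.

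Such a change could move both readouts together. Losing the glycan could disturb calnexin-assisted folding or lectin-mediated export, reducing secretion and leaving less protein available to SURF4. Increased occupancy could instead mask the adjacent amino terminus. Agreement between crosslinking and secretion would then look like independent confirmation while reflecting one shared side effect, and the peptide mimics might copy the wrong feature.

I would go ahead with one addition, which is to compare glycan occupancy in wild type and mutant by gel mobility with and without PNGase F, using both the protected translation products and the HEK293 material. The shift should be roughly 2 to 3 kDa, which is resolvable at this size. If occupancy matches and both readouts fall, I would be reasonably confident in crediting the motif. If it differs, I would hold the mimics, because the cause would be unresolved. I cannot say that glycosylation will change, but the risk is plausible enough to check first.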